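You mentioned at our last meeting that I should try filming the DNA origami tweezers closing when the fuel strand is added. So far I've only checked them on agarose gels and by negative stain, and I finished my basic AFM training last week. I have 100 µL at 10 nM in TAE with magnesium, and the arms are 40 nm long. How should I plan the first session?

Aim first to tell open from closed tweezers in liquid, and treat a closing movie as a bonus. The main job is finding adhesion that holds the origami while leaving an arm free to move. The day before, close a 10 µL aliquot with a tenfold excess of fuel as your reference, and ask an experienced user to join you for the first hour.

I would run the session in this order:

- Dilute the open sample to 1 to 2 nM in filtered TAE with 12.5 mM magnesium. Put 2 µL on a small, freshly cleaved mica disc (20 µL on a standard one), wait two to five minutes and rinse with the same buffer, keeping it wet.
- Use tapping mode with a soft, short cantilever around 0.1 N/m, a free amplitude near 2 nm and a setpoint around 90%. Survey 1 to 2 µm, then collect about 50 molecules for opening angles. Repeat with the closed reference.
- On a fresh open sample, scan about 300 nm at one frame per second, or as fast as the instrument tracks cleanly. Look for slight arm movement. If there is none, add NaCl in 25 to 50 mM steps to loosen adhesion, stopping before whole molecules wander.
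- Record two minutes of baseline and inject buffer alone, which gives you both practice and a control. Then add fuel in matching buffer to 200 to 500 nM final, using no more than a tenth of the bath volume, and record for 15 minutes.

Expect a wait of seconds to minutes, with the closure itself probably falling between two frames. Afterwards, check an unscanned area to see whether the tip influenced the result.

If the reference is closed but nothing closes on mica, the arms are probably stuck or the fuel's binding site faces the surface. Try more NaCl, then more fuel. Failing that, add fuel in the tube and deposit samples at intervals, which still gives you a time course.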